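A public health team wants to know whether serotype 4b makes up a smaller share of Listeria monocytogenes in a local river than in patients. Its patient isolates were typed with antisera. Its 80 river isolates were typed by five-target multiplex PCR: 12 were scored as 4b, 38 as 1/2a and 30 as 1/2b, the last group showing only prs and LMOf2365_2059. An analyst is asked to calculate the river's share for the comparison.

The usual approach divides 12 by 80, but this may undercount 4b because some 4b strains give the 1/2b bands.

**1. How could that distort the comparison?**

The 4b clone ST782 lacks LMOf2365_1900. Antisera would count it as 4b in patients, while PCR would count it as 1/2b in the river, creating or exaggerating a difference. Some 1/2a strains also land among the 30 after losing lmo0737 and gaining LMOf2365_2059. Repeated or in silico PCR reveals neither error.

**2. What should the analyst request?**

All 30 need either complete O and H serology or core-genome clustering with references of known serotype. Clustering must identify the clone, since ST782 shares lineage I with genuine 1/2b. There is no established error rate to borrow in place of testing.

**3. How is the share then calculated?**

If x of the 30 prove to be 4b, and the other calls hold, the share is (12 + x)/80. Any that prove to be 1/2a join the 38. Until those checks are done, 15% is provisional and cannot establish that 4b is scarcer in the river.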